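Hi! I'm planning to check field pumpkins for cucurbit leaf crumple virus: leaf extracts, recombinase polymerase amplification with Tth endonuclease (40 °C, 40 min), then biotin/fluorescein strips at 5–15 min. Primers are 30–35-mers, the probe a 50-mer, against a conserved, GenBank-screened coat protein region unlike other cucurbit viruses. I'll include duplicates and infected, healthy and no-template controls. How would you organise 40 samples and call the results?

My first thought is whether a reaction at 40 °C could pick up other cucurbit viruses, since recombinase amplification tolerates some mismatches. To give a line, though, another virus would need to bind both long primers and pair with the probe well enough for the endonuclease to cut it. That takes substantial similarity at three neighbouring sites, which your screened region makes unlikely.

I also wonder about inhibitors in pumpkin sap. This chemistry handles crude extracts fairly well, and the virus is usually plentiful in young infected leaves, so inhibition would have to be severe to hide an established infection. Spiking a little infected extract into healthy extract would check your dilution. Carryover matters more in practice, because a trace of product from an opened tube can seed later reactions, but running strips in a separate area with separate pipettes should contain it.

I'd go ahead with four batches of ten samples, each with infected, healthy and no-template controls, all in duplicate. That makes 26 reactions per batch and 104 reactions and strips overall, plus about 20 spares. I'd start each batch together with magnesium acetate, mix again after about four minutes, dilute the products as the strip supplier directs, and photograph each strip at a fixed time, say 10 minutes, ignoring anything appearing after 15.

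I'd accept a batch when the infected control shows both lines and both negative controls show only the control line. Within it, a sample is positive if both duplicates show test and control lines, even with faint test lines, and not detected if both show only the control line. A missing control line makes that strip invalid, discordant duplicates need a fresh extract, and failed controls mean repeating the batch. I'd read concordant positives as cucurbit leaf crumple virus.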